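When you induce retinal degeneration with an intravitreal toxin, you usually expect the vehicle-injected fellow eye to be an unaffected control. With sodium nitroprusside (SNP) in active-season 13-lined ground squirrels, about half of fellow eyes injected with phosphate-buffered saline (PBS) are damaged too. This happens with 30 μL of 1.2–1.5 mM SNP. The damage ranges from subtle to as severe as in the treated eye, so comparing eyes can understate or hide the effect.

These doses cause patchy outer retinal degeneration in most treated eyes, and fellow-eye damage appears among these responding animals. Optical coherence tomography (OCT) shows distortion by day 1 that subsides by days 7–14, leaving variable outer layer loss.

PBS injection alone does not cause this degeneration. The likely reason is that SNP's effect reaches the other eye, although the route, and whether it depends on injecting that eye, isn't established.

Fellow eyes remain reasonable controls for degeneration with iodoacetic acid or ATP. PBS-injected eyes do not degenerate even opposite severe iodoacetic acid damage, though they show transient choroidal thickening. Uninjected eyes opposite damaging ATP doses look normal on fundus imaging. SNP at 0.10–0.25 mM causes degeneration in neither eye. Don't assume the fellow eye is spared at intermediate concentrations, with smaller volumes, during torpor or in other species.

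Whatever the route, plan SNP experiments this way:

1. Start by measuring each eye against its own baseline OCT, and treat the fellow eye as an outcome. This is working if you can return to the same locations and distinguish new disruption from stable layering in each eye.
2. Run a pilot at a damaging dose. Leave half the fellow eyes uninjected, and give the rest 30 μL of PBS from a dedicated syringe. Image both eyes at baseline and on days 1 and 14.
3. Randomize separate animals to vehicle alone, so that you have controls with no SNP exposure.
4. Quantify outer retinal thinning and lesion extent at several registered locations from day 14 onward, because a single location can miss patchy damage.

Let the pilot decide your main design, provided treated eyes degenerate in both groups. If uninjected fellow eyes are damaged, keep separate control animals. If only PBS-injected fellow eyes are damaged, suspect the second injection, and keep separate controls while you validate uninjected fellow eyes. If neither group's fellow eyes are damaged, use fellow-eye controls provisionally and keep checking them against baseline, because a small pilot can miss an effect that spares half the animals.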